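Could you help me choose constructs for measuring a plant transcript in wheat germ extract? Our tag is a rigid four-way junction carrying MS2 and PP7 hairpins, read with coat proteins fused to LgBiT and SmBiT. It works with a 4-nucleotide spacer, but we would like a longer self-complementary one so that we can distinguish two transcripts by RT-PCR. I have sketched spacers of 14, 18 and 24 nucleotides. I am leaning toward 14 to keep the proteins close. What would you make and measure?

A self-complementary spacer spends two nucleotides on each helical step, and those steps set the direction in which your reporter halves point. That makes 24 your best candidate and 14 your worst.

Begin by folding all the complete tags and counting the base pairs added to your working design. If they pair as intended, the count is (new length − 4)/2, or five, seven and ten. Each pair contributes roughly 33 degrees and 0.28 nm, giving rotations of 165, 231 and 330 degrees and extensions of 1.4, 2.0 and 2.8 nm.

Rank these by closeness to the original orientation, and only then by distance. Your 14 would seem nearly aligned if you multiplied its ten extra nucleotides by 33, but it sits near a half turn and may give only background. Flexible protein linkers will probably not bridge that. The 24 comes almost all the way around, so I would expect it to work, though less brightly than your current tag.

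Next, make spacers from 4 to 28 nucleotides in steps of two. The evidence for this picture comes from one family of scaffolds, and junction geometry can shift the angles. Look for a trough and a rebound, which distance alone cannot explain. Check dark constructs for misfolding, and do not expect this pattern if the spacers stay unpaired.

Then test both hairpin orders, since a swap can remove the signal altogether. Leave stems and linkers until last, as they are likely to gain you little. If you later change the reporter, for instance by adding a fluorescent protein, screen nearby spacers again.

Throughout, keep low-affinity SmBiT and report fold change over reporter without RNA. Run a flexible tag for comparison, plus single hairpins and a binding-defective mutant, which should be dark. Titrate the RNA and match amounts across designs, because a surplus splits the halves between molecules.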